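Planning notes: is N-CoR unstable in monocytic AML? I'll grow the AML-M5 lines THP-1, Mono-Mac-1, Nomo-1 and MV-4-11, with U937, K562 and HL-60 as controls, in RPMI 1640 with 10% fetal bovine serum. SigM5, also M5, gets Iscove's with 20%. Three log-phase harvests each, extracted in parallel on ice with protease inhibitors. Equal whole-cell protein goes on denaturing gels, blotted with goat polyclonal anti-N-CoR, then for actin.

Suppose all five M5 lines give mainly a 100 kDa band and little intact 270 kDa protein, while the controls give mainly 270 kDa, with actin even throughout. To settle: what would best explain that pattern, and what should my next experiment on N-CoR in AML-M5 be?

Lower transcription would weaken the 270 kDa band without producing a smaller one. Losing the large form while gaining a discrete 100 kDa form suggests cleavage, with the fragment retaining the antibody's epitopes. A short isoform is possible, but an unrelated cross-reacting protein would not explain the loss of intact N-CoR. SigM5's richer medium cannot account for the pattern, since the other four M5 lines share the controls' medium.

Could the cutting simply happen during extraction? Myeloid cells carry plenty of granule proteases, and even actin is little reassurance for a protein this large. However, HL-60 and U937 are protease-rich too, and they retain intact N-CoR under the same cold, inhibited conditions. General handling damage is therefore unlikely. Any cutting in the tube would need an activity enriched in the M5 lines that escapes the inhibitors, and a lane of cells lysed directly in hot SDS on the next blot would reveal that.

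The best explanation is that the M5 lines contain a proteolytic activity that cleaves N-CoR, so I'll test for it directly. I'll incubate full-length tagged N-CoR with M5 or control extracts, prepared without inhibitors, over a time course at 37°C, then blot for the tag and N-CoR. Parallel reactions will get boiled extract or individual protease-class inhibitors. I expect M5 extracts to generate the 100 kDa fragment, boiling to prevent it, and the inhibitor profile to indicate which class of protease to pursue.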